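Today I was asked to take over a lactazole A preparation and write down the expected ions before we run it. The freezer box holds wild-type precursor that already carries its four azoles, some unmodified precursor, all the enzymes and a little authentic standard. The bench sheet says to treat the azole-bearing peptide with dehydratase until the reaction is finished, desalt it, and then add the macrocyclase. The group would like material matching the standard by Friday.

The first thing I need to settle is whether the macrocyclase is around during dehydration. On this sheet it is not, so copying down the standard's mass would be a mistake. Five serines remain free, and the azoles will not protect any of them. Given time, all five should lose water, including the one that native lactazole keeps. That makes my expected main product Dha4-lactazole, 18 Da light.

I can check this before cyclizing, since five dehydrations remove about 90 Da and the native four remove 72 Da. Afterward I will extract the 2+ ions at 692.20, 701.20 and 710.21 in 0.1 m/z windows, expecting the first to dominate.

Merely moving the macrocyclase into the dehydration step would not rescue the preparation. With azoles already installed, that mainly gives a product 18 Da heavy, presumably because cyclization outruns one slow dehydration.

For Friday I will use the unmodified precursor and add every enzyme at the outset, at 1–2 µM each, with 10 µM compatible glutamyl tRNA, its synthetase, glutamate and Mg-ATP. After a night at 25 °C, I will compare retention and fragmentation with the standard.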